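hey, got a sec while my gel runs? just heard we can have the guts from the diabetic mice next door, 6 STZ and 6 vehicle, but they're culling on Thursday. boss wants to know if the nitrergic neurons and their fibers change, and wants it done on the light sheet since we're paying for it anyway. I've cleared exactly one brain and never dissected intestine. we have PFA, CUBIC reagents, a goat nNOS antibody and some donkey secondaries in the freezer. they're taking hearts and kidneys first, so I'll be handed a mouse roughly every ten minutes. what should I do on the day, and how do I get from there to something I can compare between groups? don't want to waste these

On Thursday, just get them intact and well fixed. Everything else can wait for a pilot. Practise on a spare mouse beforehand, and bring a helper and labelled tubes.

1. Alternate groups, record glucose and weight, and put each gut straight into ice-cold PBS.
2. Snip the mesentery, as pulling can strip the outer muscle and myenteric plexus. Measure gut length, then take consistent 2 cm pieces of distal ileum and proximal colon, plus spares.
3. Flush, open along the mesentery and pin flat on silicone with even, minimal stretch. If rushed, fix flushed tubes.
4. Fix in 4% PFA overnight at 4°C, wash, and refrigerate in PBS with 0.02% azide.
5. Pilot on spares. Delipidate in CUBIC for two to three days at 37°C, wash, and block in donkey serum, never goat.
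6. Try nNOS at 1:500 for three days, then donkey anti-goat, ideally 647, at 1:500 for two, washing for a day after each. Include a no-primary control, embed in agarose and index match.
7. Process both groups together and image nNOS and autofluorescence with identical settings across samples at 1 to 2 µm per pixel.

Working blind, first inspect a 3D surface reconstruction and exclude patches missing outer muscle, which can look intact by eye and mimic neuron loss. Keep weakly stained areas with intact layers. Then measure myenteric nNOS neurons per area and fiber density in circular muscle, averaging fields to one value per mouse per region. Record circumference too, since diabetic guts often enlarge, diluting density. Adding HuC/D helps distinguish neuron loss from reduced nNOS. If clearing disappoints, peel the spares for confocal whole mounts.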